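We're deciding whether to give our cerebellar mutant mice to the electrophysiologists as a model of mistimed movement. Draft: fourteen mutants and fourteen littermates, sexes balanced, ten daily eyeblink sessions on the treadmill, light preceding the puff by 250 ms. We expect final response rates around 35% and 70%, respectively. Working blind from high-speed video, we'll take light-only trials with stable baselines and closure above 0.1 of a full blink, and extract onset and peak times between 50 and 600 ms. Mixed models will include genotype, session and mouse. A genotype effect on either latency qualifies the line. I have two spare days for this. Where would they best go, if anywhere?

Response rates of 35% and 70% mean you will be comparing animals that have learned to different degrees, and the mutants will probably make smaller closures too. That matters because a smaller movement with exactly the same time course crosses any fixed detection level later. Imagine two responses that both begin at 100 ms and rise steadily to a peak at 250 ms. One reaching 0.6 of a blink crosses 0.1 at 125 ms, while one reaching 0.15 crosses at 200 ms. A lower onset threshold shrinks that gap without removing it.

Peak time is less vulnerable to scaling, although shallow peaks are harder to locate, and stray blinks make up more of the accepted trials when true responses are scarce. Since either latency can qualify the line, the onset bias alone could send the electrophysiologists a mouse that learns weakly but keeps time normally.

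The other obvious worries are already covered. Light-only trials exclude the puff reflex, stable baselines remove trials with the lid already moving, and blinding protects the scoring. Including mouse in the model deals with repeated measures. Including session, however, doesn't equate learning, since the genotypes can be at different stages on the same day. More animals would only estimate the biased difference more precisely.

Fortunately, your design should supply the comparison you need, because controls pass through weak, infrequent responding earlier in training. I would spend both days on an analysis comparing mutant and control responses of matched amplitude, drawn from sessions with similar response rates, with onset measured at a fixed fraction of each response's own peak. Keep mouse as the unit of replication, and make this the qualifying test before unblinding.

If a latency difference persists, allowing for having tested two measures, hand the line over as a timing model. If it disappears, describe the line as having impaired conditioning with no demonstrated timing defect. If the groups overlap too little to compare, timing remains unresolved, and I would hold off offering it for that purpose.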